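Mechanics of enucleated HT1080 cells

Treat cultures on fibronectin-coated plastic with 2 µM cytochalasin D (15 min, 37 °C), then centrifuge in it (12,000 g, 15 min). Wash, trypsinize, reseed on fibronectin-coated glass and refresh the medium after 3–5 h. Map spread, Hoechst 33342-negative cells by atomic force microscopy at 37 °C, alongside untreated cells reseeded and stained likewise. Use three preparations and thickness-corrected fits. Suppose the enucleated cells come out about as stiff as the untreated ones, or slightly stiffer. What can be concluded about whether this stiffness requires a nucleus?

The stiffness measured here does not require a nucleus. Spread HT1080 cells can maintain roughly normal resistance to indentation for at least several hours without one.

Only the enucleated cells went through cytochalasin D and centrifugation, so could the procedure explain the result? It would have to stiffen them enough to conceal a large loss of stiffness. Lingering actin disruption would soften them, which is the opposite direction. Cytochalasin D is also reversible, with actin largely recovering within roughly an hour of washout, and these cells have had 3–5 hours. Their spreading itself indicates a working cytoskeleton.

Hoechst staining identifies the cells that really lack a nucleus, and thickness-corrected fits account for the glass making thinner cells appear stiffer. The result makes physical sense because modest indentations mainly probe the actin cortex and its myosin-generated tension, both of which cytoplasts retain.

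A slight increase need not mean that the nucleus normally softens the cell. With equal or slightly higher values, the cytoplasm and its cytoskeleton are sufficient to provide this stiffness.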